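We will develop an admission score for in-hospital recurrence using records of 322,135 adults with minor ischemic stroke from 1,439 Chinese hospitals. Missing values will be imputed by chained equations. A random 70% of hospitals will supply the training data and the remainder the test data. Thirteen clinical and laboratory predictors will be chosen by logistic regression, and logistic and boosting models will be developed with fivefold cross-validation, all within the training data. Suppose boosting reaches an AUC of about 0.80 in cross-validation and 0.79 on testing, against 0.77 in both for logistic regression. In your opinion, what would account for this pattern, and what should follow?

Predictor selection and model development are confined to the training data, so the test hospitals provide a fair assessment. Could splitting by hospital distort it through different case mix or recurrence rates? That would be plausible with a handful of sites, but random allocation of about 1,007 and 432 hospitals should largely balance those differences. Both models also face the same test patients, and logistic regression scores 0.77 in both settings. The split usefully mirrors deployment in new hospitals.

Boosting's fall of 0.01 is small and fits slight tuning optimism or sampling variation. With roughly 97,000 test patients, its remaining lead of 0.02 is unlikely to be chance, and a paired bootstrap by hospital would give its interval.

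The pattern is best explained by boosting capturing modest nonlinear effects and interactions that carry over to unseen hospitals, while logistic regression captures most of the signal. The next steps are to compare calibration and net benefit at clinical thresholds, then validate prospectively, adopting boosting if its small advantage improves admission decisions.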